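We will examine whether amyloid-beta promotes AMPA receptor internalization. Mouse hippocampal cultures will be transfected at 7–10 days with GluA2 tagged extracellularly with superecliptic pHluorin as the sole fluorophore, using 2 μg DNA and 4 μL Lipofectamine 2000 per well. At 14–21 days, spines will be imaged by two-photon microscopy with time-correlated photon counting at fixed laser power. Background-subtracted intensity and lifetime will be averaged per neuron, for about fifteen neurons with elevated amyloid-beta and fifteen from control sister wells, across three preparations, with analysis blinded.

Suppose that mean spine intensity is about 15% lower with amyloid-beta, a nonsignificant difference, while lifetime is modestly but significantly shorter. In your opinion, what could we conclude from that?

Unchanged intensity would seem to argue against internalization, since pHluorin dims in acidic endosomes. However, brightness also depends on expression, which can vary severalfold among transfected neurons, and nothing here normalizes it. With roughly 50% scatter and fifteen neurons per group, the standard error of the difference would be about 18%, easily hiding a real 15% loss.

Lifetime is largely independent of expression, so its shortening suggests an altered fluorophore environment, compatible with acidification. It cannot quantify internalization, because quenched receptors contribute few photons.

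Internalization therefore remains plausible but unproven, and the intensity result is no evidence of its absence. Measure each neuron's surface fraction using an acid wash and ammonium chloride.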